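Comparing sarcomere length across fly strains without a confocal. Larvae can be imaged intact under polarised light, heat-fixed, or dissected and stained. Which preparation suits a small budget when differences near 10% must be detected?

I'd heat-fix the larvae and image them under polarised light. It needs only two polarising filters on an ordinary microscope, and avoids both movement and variable stretching from pinning.

Dip size-matched, non-Tubby wandering third instars in 60 to 65°C water for a few seconds, until they straighten, then mount with coverslip spacers. Using a calibrated 20x or 40x objective, rotate the larva for best contrast and measure across ten sarcomeres in the same muscle and segment. Start with 12 to 15 larvae per strain from several vials, averaging per animal. That comfortably detects 10% if animals vary by around 5%.

Small or Tubby larvae can have shorter sarcomeres, mimicking a strain difference. This may not hold everywhere, so plot sarcomere against fibre length per strain. If they correlate, compare within a shared fibre-length window, such as 400 to 500 µm for VL3.

Live imaging is better for following individuals, but contraction adds noise. Choose relaxed, phalloidin-stained fillets if you also need structural detail, for which widefield fluorescence is enough.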